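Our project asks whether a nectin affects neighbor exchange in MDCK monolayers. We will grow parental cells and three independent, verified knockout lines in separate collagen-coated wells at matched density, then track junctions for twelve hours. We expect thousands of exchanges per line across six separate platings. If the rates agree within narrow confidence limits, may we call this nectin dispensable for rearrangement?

Most readers would ask about statistical power, which your replication and narrow limits would answer. No amount of replication, however, gives a cell a neighbor unlike itself. If a junction's fate depends on being more or less adhesive than those beside it, an all-mutant sheet can be as evenly balanced as a normal one. Such balancing is the probable reason that certain adhesion proteins in the fly eye can be lost everywhere with little effect on intercalation, yet disrupt it when lost locally. Your separate wells could hide a similar influence, though that needs testing in MDCK cells.

Matching rates would show only that uniform loss is tolerated. Before saying "dispensable", seed a labeled minority of knockout cells among parental cells to obtain small patches. For each exchange, record the genotypes of the pair losing contact, the pair gaining it and the ring around them, including whether one or both of each pair are knockouts. Calculate failures separately for each arrangement, and compare them with all-parental neighborhoods in that well and with pure knockout sheets.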